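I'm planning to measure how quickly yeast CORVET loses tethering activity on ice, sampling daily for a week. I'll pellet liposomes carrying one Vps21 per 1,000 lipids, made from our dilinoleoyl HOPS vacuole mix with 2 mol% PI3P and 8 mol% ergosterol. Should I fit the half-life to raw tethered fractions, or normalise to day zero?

Before choosing, notice that your starting signal relies on a recipe meant for another protein. A test set for a strong responder can put a weaker one at baseline. An antibody that identifies a receptor variant on donor immune cells, for instance, can barely stain engineered cells with that variant, probably because they display less of it.

Your PI3P level suits HOPS but leaves even fresh CORVET near background. You would be dividing by noise, and might decide that the protein had died during purification.

Yeast CORVET needs roughly 10 mol% PI3P. Make the space by dropping PC to 37.6 mol%, and keep the full dilinoleoyl mix, because PC/PE alone fails even then. Check for a clear day-zero signal, subtract each day's Rab-free value, and only then normalise.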